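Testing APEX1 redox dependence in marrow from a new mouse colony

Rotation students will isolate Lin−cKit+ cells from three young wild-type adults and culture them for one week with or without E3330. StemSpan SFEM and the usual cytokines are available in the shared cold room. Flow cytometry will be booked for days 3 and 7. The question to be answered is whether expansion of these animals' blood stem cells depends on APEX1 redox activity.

Mouse stem cells reveal their sensitivity to APEX1 redox inhibitors in polyvinyl alcohol (PVA) medium, where a week's yield drops to about half. In SFEM no defect is detectable, at either ordinary or elevated doses.

1. Make up PVA medium for this assay. The shared SFEM would make the target look unnecessary, so any negative obtained in it must be repeated in PVA.

2. Plate 100,000 cells/ml on fibronectin and incubate at 5% oxygen, which is a workable setup for expansion.

3. Assign wells from every animal to vehicle, 5 µM E3330 and 2 µM APX2009. The second compound guards against a quirk of the first. Titrate to keep toxicity minimal while retaining activity.

4. Change about 65% of the medium every two to three days, adding inhibitor so that treatment never lapses.

5. At both bookings, determine how many Lin−Sca-1+cKit+CD150+CD48− cells each well holds. Frequency can move in the opposite direction from number.

6. Express each count relative to that animal's vehicle well. When both inhibitors reduce the day-7 yield, record expansion in PVA as partly dependent on APEX1 redox activity.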